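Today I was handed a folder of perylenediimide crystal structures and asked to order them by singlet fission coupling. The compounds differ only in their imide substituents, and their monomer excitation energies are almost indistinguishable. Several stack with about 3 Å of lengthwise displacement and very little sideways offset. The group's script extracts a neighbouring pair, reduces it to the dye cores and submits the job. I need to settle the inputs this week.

I can see why the script discards the chains: the frontier orbitals have nodes at nitrogen. But that argument concerns monomer energies, and I am calculating an interaction. With a long slip and little sideways offset, one molecule's chain can rest over the other's π system. Removing it could change my answer by as much as a factor of about two, upward for one crystal and downward for another. I cannot count on cancellation in a ranking.

So I will look at every pair before the script touches it. Where a chain approaches the opposite core, I will keep it through the contacting atoms, with ethyl as the minimum, positioned as in the crystal. Methyl would lose the contact too. Pairs without contacts can have hydrogen caps for approximate couplings.

Support for ethyl is narrow and purely computational, so each contacting pair gets one inexpensive comparison with its complete substituent. If the couplings disagree, I will cut further out. Crystals separated by no more than the leftover error will be reported as unresolved.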